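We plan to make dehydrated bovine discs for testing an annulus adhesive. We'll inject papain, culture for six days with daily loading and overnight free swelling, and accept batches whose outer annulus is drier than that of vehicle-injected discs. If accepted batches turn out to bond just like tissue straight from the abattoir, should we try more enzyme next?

Your acceptance rule rests on a comparison group that spends six days in culture too. When a baseline climbs, everything judged against it looks smaller. Immunologists meet this when they divide one displayed protein fragment by all the surface molecules of the type carrying it. That total can rise as well, probably because fragments are in short supply, and the response is understated.

Your baseline is the vehicle group. If it takes up water, you could accept normally hydrated discs as dehydrated, and their ordinary bonding would be no surprise.

The outer annulus of cultured controls can swell above fresh values while papain-treated annulus stays close to them. Not every lab finds this, so check before changing the dose. Randomize discs from each animal to day 0, vehicle and papain, sampling the first group at dissection. With washing standardized, weigh about 50 mg of outer annulus immediately and again after lyophilizing to constant mass. Accept a batch as dehydrated only if its water content is below day 0.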